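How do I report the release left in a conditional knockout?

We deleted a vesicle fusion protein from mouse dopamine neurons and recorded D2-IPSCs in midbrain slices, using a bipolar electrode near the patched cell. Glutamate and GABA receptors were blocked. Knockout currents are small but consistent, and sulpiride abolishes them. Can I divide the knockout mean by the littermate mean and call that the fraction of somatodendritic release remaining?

Best answer: That ratio would overstate what survives. Your electrode also excites norepinephrine axons, which escape the deletion and whose transmitter activates D2 receptors. Their contribution is minor in controls, but it can be about half of a small knockout current. Sulpiride blocks both sources, so it cannot separate them.

Record new cells in both genotypes, one per slice, stimulating once a minute:

1. Average three stable baseline peaks to get B.
2. Apply 1 µM UK14,304 for about eight minutes to suppress those axons through their α2 autoreceptors. Average three steady peaks to get U.
3. Switch to the antagonist idazoxan at 1 µM for about eight minutes. Recovery toward B argues against rundown.

Average within mice and then across mice. Report 100 × mean U(knockout) / mean U(control) beside the uncorrected ratio, bootstrapping mice for intervals. B − U should be similar in the two genotypes, although it will be a larger share of B in knockouts.

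Call the result UK14,304-resistant D2 transmission, because suppression may be incomplete and current need not scale linearly with release.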